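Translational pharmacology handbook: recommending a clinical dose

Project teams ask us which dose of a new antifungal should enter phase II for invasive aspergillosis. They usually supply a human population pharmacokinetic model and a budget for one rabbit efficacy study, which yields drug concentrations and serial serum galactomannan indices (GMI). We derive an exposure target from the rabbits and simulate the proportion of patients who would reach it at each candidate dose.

1. Read every rabbit's baseline GMI before allocating or inoculating it. Some uninfected rabbits stay strongly positive and resemble treatment failures, which tends to raise the target and therefore the human dose. Subtraction is unreliable near saturation, and late exclusion depletes groups. Assay during acclimatization, before catheter surgery, confirm positives with fresh samples, and replace persistent ones. Prespecify the cutoff, starting from 0.5 and checking it against uninfected stock.

2. Size reserves from the first batch, because the evidence on prevalence is slight and our supplier may be unaffected. Enrolling N takes N/(1 − p) on average when a fraction p fail.

3. Obtain another result within a day before inoculation, then randomize. This catches newly positive animals. If any appear, test feed, bedding, fluids, and antibiotics as possible sources.

4. Collect serum before dosing, every one to two days, and at euthanasia. Batch and blind these tubes, since positivity arising after inoculation never disqualifies an animal.

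5. If a baseline-positive rabbit was dosed, drop its GMI values but keep its drug concentrations, which remain informative. Decide blind to treatment and list exclusions by group.

6. Estimate individual exposure, final GMI, and area under the GMI curve with a linked pharmacokinetic-pharmacodynamic model. Fit each response to E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, exposure X, half-maximal exposure X50, and slope H. Select the exposure measure by dose fractionation.

7. Confirm that controls rise from low values. Inspect the baseline and lungs behind any flat, high profile, because it may reflect background.

8. Set the target to match a licensed drug's effect at human exposures, which anchors it clinically, and simulate attainment. Repeat with excluded rabbits included so the team can see their influence on the dose.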